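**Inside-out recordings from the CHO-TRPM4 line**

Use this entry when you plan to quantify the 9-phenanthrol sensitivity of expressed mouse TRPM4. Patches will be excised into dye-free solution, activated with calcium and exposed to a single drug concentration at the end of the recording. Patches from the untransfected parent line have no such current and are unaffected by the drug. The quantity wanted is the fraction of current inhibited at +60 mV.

The standard approach treats any decrease after adding a blocker as inhibition, which misleads when the compound itself alters the readout. With 9-phenanthrol, trouble arises from spectral overlap in SBFI imaging and from incomplete washout in designs that need recovery. This protocol involves neither fluorescence nor washout, and the parent line establishes the channel's identity independently, so the standard approach holds.

1. Record at +60 mV in calcium-free solution. This supplies the leak to subtract from later measurements.
2. Apply calcium with matched solvent and wait for a plateau, so that early desensitisation is not counted as block.
3. Add 9-phenanthrol at the same calcium concentration and voltage, since both affect TRPM4 activity. Wait for a new plateau.
4. End the recording, replace the coverslip and clean the chamber, so the next patch starts unexposed.
5. Divide the leak-subtracted current in drug by the leak-subtracted current just before it, and subtract the result from one. Enter that value as the fraction of TRPM4 current inhibited.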